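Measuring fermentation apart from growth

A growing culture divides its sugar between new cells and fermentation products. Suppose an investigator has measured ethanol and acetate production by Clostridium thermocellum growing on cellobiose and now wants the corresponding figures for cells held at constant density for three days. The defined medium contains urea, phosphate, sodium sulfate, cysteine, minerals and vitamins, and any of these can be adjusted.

Removing urea seems natural, but fermentation then stalls after about a day with half the sugar unused, possibly because glycolytic enzymes require ammonium. Instead, retain urea, omit sodium sulfate and decrease cysteine tenfold to 0.01 g/L. Anaerobically washed cells double roughly once before sulfur runs out, and measurement begins at that plateau.

Yields and rates are based on fermented cellobiose, defined as moles consumed minus half the moles of glucose released. Rates diminish, especially at 55 °C, and are therefore reported by interval. Because the recipe is little tested, confirm sustained activity in a pilot culture.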